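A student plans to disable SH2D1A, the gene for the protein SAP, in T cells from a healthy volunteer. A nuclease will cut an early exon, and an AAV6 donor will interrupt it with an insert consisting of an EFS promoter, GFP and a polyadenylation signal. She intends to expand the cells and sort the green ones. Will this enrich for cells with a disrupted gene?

**When does green fluorescence mislead at this gene?**

It misleads during repair. In SAP-deficient patient T cells, a promoterless SAP coding sequence followed by EFS-driven GFP turns about half the cells green without restoring SAP.

**Does that problem apply to her insert?**

No. Her insert carries no SAP coding sequence that needs to be expressed. It only has to interrupt the gene and mark the cell, and GFP with its own promoter suits that job.

**What should she do?**

She should keep the donor and sort the green cells as planned.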